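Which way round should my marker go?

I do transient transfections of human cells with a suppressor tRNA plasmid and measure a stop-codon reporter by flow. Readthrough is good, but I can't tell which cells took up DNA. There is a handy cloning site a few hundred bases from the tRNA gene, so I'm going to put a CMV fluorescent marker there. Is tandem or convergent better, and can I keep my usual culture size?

I would put the marker on a second plasmid. In either orientation, a strong Pol II cassette beside your Pol III gene can shrink the readthrough-positive population severalfold. You could be below 2% the next day.

You might never notice the cause, either. Plenty of cells would show the marker, and those that still read through would have roughly their normal brightness. What changes is how many of them there are.

Here is how I'd proceed.

1. Keep your working construct and co-transfect the marker. Look over the map for Pol II cassettes you have forgotten, such as SV40-neo.
2. If you really need everything together, try a weaker promoter than CMV. Cassette activity appears to matter more than the extra bases.
3. Don't assume your usual culture size will do for a combined construct. Pencil in ten times fewer positives as a safety margin, then divide the events you want by positive fraction times recovery. If you normally get 10%, use 1%. For 5,000 events at 50% recovery, that means harvesting a million cells.
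4. Run a small test with your original plasmid, the combined version and the two-plasmid mix. Use equal copy numbers and top up with promoterless DNA. Add marker alone to establish background, plus a combined version with a dead Pol II cassette to control for size.
5. Collect at an early time, say 12 hours, and at your real endpoint, because the shortfall can grow. Tabulate percent reporter-positive out of all live cells and brightness separately. Scale the real experiment from the percentage.

The evidence is narrow: one cell line, up to 20 hours, with promoters within about 650 bases and tRNA output inferred from readthrough. Altered plasmid location in the nucleus is a possible but unproven explanation. Use your test to confirm that the mix really performs like your original.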